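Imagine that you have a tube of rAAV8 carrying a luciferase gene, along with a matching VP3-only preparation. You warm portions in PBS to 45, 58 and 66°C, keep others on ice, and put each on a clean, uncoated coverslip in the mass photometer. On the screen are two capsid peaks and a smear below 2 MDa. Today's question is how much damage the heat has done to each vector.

A quick tally of that smear would overstate fragmentation and could blame the wrong vector. Intact capsids land on glass and leave again, and spurious low-mass counts accompany that traffic. Your buffer blank has no capsids, so it cannot correct them. Your cold control fails too. Above about 60°C, ordinary capsids mostly stick, probably through exposed VP1/VP2 ends, and their smear fades. VP3-only capsids keep leaving, so they look more broken despite melting at about the same temperature.

Start by plotting every histogram, controls included, with its negative half. Second, count events in mirrored capsid windows and calculate U, which is unbinding divided by the sum of binding and unbinding. Near one half, contact is reversible, and near zero, capsids stick. Third, compare counts from zero to 2 MDa with their negative counterparts. If both follow U, suspect the artifact, but don't assume that subtracting one from the other corrects it.

Fourth, look for real products. Heat can release genomes, so challenge any genome-sized peak with nuclease. Run sedimentation velocity at 230 and 260 nm. If nothing trails the capsids, the smear is background. Without that check, leave it unassigned.

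Fifth, calculate empty over empty plus full. Noise enters the empty window, so demand a value above the mean plus three standard deviations of an independently verified full-only control. Even then, full capsids may simply have disappeared faster. To claim ejection, begin with verified empty-free material, or follow each population against a standard such as pBR322 on APTES-coated glass.

Sixth, compare capsid peaks with and without nuclease, because tethered DNA keeps a capsid at full mass. Seventh, spin at low speed and measure the absorbance lost, since large aggregates escape your movies.

The mechanism is inferred from rAAV8 in PBS on bare glass, so repeat these checks whenever you change serotype, buffer or coating.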